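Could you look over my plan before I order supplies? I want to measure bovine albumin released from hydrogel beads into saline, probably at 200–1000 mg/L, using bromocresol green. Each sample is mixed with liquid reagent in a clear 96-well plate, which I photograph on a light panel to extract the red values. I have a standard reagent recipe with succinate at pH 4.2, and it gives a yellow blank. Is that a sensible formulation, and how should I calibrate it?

Yes, keep your recipe. I would question its pH if you were drying dye and buffer onto filter paper. There, the rewetted spot need not match the stock buffer, and starting about a unit higher can steepen the calibration considerably. Your reagent stays liquid in a well, which is the setting the recipe was designed for, and you can check its pH directly with an electrode.

Make up the reagent at pH 4.2 and the stated buffer strength. Prepare a saline blank and about six bovine albumin standards spanning your range, all in triplicate. Serum protocols use very little sample, so you will probably need a larger sample fraction. Keep it identical in every well and confirm that the mixture holds its pH.

Lock the camera's exposure and white balance, avoid bubbles, and photograph standards and unknowns at the same interval after mixing. Fit the linear part of the response and dilute anything above it. Include liquid from albumin-free beads as a control, and spike one release sample to check recovery.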